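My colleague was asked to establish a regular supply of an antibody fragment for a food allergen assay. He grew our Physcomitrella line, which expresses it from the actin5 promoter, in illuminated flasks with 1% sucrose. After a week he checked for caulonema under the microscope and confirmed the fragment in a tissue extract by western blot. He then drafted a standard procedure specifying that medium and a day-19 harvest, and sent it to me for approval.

Approving this draft would mistake a first-week band for evidence of a good harvest. With actin5 expression in the light, moss on 1% sucrose can produce normally at first and then lose nearly all its product by the third week. His blot came too early to reveal that.

The microscopy offers no reassurance either. Caulonema develops in response to both sugar and auxin, yet sugar can suppress production while auxin enhances it. Substituting 1% glucose risks a similarly heavy loss with no worthwhile extra growth.

My essential request is that he remove the sugar. The procedure should specify illuminated culture in Knop medium with microelements, buffered with 1 g/L MES at pH 5.5, and an inoculum of about 100 mg dry weight per litre.

He should then test auxin itself, setting untreated cultures against cultures given 10 µM 1-naphthaleneacetic acid, with at least three replicates of each. Higher doses are unlikely to help. He should also compare addition around day 3 with later additions, because the best timing depends on how the culture is run.

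Biomass, nitrate and the fragment content of the tissue need quantifying every few days up to day 19. Conditions should be ranked by total yield, meaning fragment per gram of fresh weight times the fresh weight collected, since auxin may raise the first while lowering the second.

The harvest date should follow the measured product peak. Nitrate depletion or browning medium should prompt an immediate assay, although adding nitrate may not rescue the batch.

Nobody knows why sugar has this effect, and the evidence extends only to one line, protein and promoter at 1% sugar. If he thinks our fragment is an exception, he can carry sucrose flasks alongside sugar-free controls all the way to harvest. Until then, sucrose should stay out of the procedure.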